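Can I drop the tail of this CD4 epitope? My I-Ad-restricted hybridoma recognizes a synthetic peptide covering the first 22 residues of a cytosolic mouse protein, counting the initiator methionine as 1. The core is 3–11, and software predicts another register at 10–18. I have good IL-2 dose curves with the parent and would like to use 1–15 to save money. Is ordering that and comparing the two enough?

Yes, order 1–15 and compare them.

The case that calls for extra care is trimming the front of a class II peptide to within two residues of its core. Native residues at P-3 and P-4 can contribute severalfold to potency, so they are normally retained. Here, however, the protein itself begins at P-2. There are no native residues farther upstream to lose, and your working parent already has the same start. Don't add spacers to reach a nominal flank length.

Keep the sequence native and the terminal chemistry unchanged. Your cut leaves four residues after the core and removes the end of the predicted register. C-terminal flanks can affect recognition, which the ordinary comparison will check.

Titrate both peptides at matched molar concentrations on the same plate, including wells without peptide. Fit response = baseline + (maximum − baseline) × dose / (EC50 + dose), and repeat on separate days. Switch if both EC50 and maximum are preserved. If either worsens, restore some of the tail and retest.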